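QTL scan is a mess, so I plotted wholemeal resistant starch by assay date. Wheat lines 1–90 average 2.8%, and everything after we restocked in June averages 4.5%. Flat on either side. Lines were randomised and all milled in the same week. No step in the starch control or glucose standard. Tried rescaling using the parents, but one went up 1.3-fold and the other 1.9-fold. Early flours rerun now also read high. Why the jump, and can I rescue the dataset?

The likeliest cause is a new lot of pancreatic amylase in June. Even at the same labelled activity, a new lot can double wheat wholemeal readings while starch controls stay put, possibly because something in the flour hinders some lots more. Flour ageing wouldn't give such a sharp step.

The dataset is rescuable, but the shift differs between flours, as your parents show, so one correction factor won't work.

1. Confirm it by running both parents and six to ten early flours with old and new enzyme side by side, or another lot if the old is gone, keeping everything else identical. If lots agree, swap the other restocked reagents individually.

2. Rerun lines 1–90 with the current lot, plus about ten later lines to check they reproduce. Include both parents in every run. If that lot won't stretch, buy enough of one to redo everyone.

3. Meanwhile, scan with batch as a covariate, test for QTL-by-batch interaction and scan each batch separately. Randomisation means you have mostly lost power. If reruns are impossible, use normal scores within each batch and treat effect sizes cautiously, since this can't remove line-specific shifts.

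Keep the old values, since neither lot is known to be right and lot-dependent peaks may reflect grain protein or inhibitors. Before quoting effect sizes, retest a few lines carrying each allele with a second lot, and check their isolated starch before calling any peak a starch QTL.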